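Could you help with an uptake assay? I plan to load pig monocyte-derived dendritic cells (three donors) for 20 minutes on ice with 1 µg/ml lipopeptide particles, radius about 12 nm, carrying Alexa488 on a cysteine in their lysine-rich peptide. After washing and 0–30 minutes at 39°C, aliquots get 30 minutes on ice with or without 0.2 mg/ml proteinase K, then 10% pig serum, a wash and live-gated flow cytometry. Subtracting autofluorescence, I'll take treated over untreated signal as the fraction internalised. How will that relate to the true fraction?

Protease stripping was developed for protein ligands bound to surface receptors. It relies on cleavage freeing the label, on cold arresting traffic, and on fluorescence staying similar after uptake.

The first requirement deserves most scrutiny, because lipid tails could lodge in the membrane and a packed particle could shield its peptides. Any residue would count as internalised: if 10% survived stripping, a true 50% would read as 55%. Serious distortion would need roughly a quarter or more to survive. Here, however, the dye sits on the peptide, so a cut between dye and lipid can release it even if the anchor stays. Proteinase K has broad specificity, retains useful activity on ice at 0.2 mg/ml, and can also remove surface proteins holding the particles. A lysine-rich peptide should largely face the water, and particles of 12 nm radius offer little depth for shelter. A small residue is therefore likelier than failed stripping.

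The other requirements look reasonable. Ice largely stops endocytosis, and Alexa488 is insensitive to endosomal pH. Digestion of densely labelled particles could relieve self-quenching, but that would need extensive breakdown within 30 minutes and would show as rising untreated signal.

The ratio should therefore approximate the true internalised fraction of cell-associated particles, with a slight overestimate at early times. It should start low and rise with warming. The zero-minute ratio, r₀, measures the stripping residue, and each later ratio r can be corrected as (r − r₀)/(1 − r₀).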